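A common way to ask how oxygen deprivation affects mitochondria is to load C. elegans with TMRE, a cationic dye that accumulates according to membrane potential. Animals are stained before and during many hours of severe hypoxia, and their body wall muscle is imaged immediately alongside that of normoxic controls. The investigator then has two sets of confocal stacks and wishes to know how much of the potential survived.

The essential precaution is to remove bright puncta before measuring intensity. Hypoxia causes mitochondrial proteins to aggregate well before cells die, even in wild-type animals, and TMRE stains these aggregates as well as polarized mitochondria. A whole-cell mean includes them, while brightness thresholds and maximum projections favor them. Depolarized muscle may consequently appear normal or even hyperpolarized.

If puncta cover a fraction f of the mask and are r times as bright as the rest, the mean is multiplied by 1 + f(r − 1). Coverage of 5% at fivefold brightness would thus add 20%.

1. Collect unsaturated stacks that resolve spots within mitochondria, for example ten slices of a 23 µm field at 63×.
2. Subtract a constant background obtained from matched unstained worms, and work on single in-focus slices.
3. Draw a permissive mitochondrial mask, preferably from a marker that does not depend on potential.
4. Detect compact spots that outshine the adjoining mitochondrion. Adjust size, roundness and local contrast to match blinded hand annotations, then lock the settings for both groups.
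5. Expand each spot by about one optical resolution width and delete it from the mask.
6. Take the median of the remaining pixels for each worm, since a median tolerates a few missed spots, and normalize to same-day normoxic animals.
7. Report puncta per field and the fraction of area removed as separate outcomes. Projections may be used for counting.

The true size of the bias has not been measured, and it is unknown whether aggregate staining depends on potential. Check that overlays show little exclusion in controls, and repeat the comparison without exclusion and with other detection settings. Use an aggregate reporter strain to verify that polarized fragments are not being removed, and confirm that FCCP collapses the retained signal. With milder exposure, later staining or a recovery period, look for puncta first and omit exclusion if there are none.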